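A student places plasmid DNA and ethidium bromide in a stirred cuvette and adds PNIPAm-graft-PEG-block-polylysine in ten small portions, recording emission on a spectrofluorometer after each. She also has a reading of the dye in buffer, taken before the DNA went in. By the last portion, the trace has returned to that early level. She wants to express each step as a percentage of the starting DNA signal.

Each addition raises the polymer concentration, yet her baseline was recorded with none present.

**1. Does returning to that baseline show complete exclusion?**

It does not. Such copolymers can quench ethidium by roughly 25% even without DNA. Light from dye still bound to DNA can make up the difference, so the total looks like background.

**2. What should she measure and calculate?**

She should repeat all ten additions in a cuvette without DNA, matching dye, buffer, volumes, timing and temperature. At each step, she takes that cuvette's reading P and the sample reading S and calculates 100 × (S − P)/(D − B). Here D is DNA plus dye and B is dye alone, both diluted equally with buffer if the added volume matters. The result estimates relative dye accessibility.

**3. Could she simply lower her baseline by 25%?**

No, because that figure rests on limited evidence, and quenching may change with each addition. The second cuvette gives her own value at every step as 1 − P/B. Even then, bound polymer may quench differently, so she should verify binding on a gel.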